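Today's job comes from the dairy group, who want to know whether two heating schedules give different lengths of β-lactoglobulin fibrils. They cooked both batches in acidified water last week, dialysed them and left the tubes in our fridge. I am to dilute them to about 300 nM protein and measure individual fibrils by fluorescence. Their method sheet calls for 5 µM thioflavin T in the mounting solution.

Does that much dye matter with so little protein? It would deserve a check if I were growing aggregates in it, since thioflavin T can inhibit assembly, as it does with dilute p53 at 10 µM. But these fibrils were made last week and will first meet the dye on the slide. I have no formation reaction to disturb, and cutting the concentration could just make their ends harder to see. I'll follow the sheet at 5 µM, mount both batches identically and measure lengths promptly with the same settings.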